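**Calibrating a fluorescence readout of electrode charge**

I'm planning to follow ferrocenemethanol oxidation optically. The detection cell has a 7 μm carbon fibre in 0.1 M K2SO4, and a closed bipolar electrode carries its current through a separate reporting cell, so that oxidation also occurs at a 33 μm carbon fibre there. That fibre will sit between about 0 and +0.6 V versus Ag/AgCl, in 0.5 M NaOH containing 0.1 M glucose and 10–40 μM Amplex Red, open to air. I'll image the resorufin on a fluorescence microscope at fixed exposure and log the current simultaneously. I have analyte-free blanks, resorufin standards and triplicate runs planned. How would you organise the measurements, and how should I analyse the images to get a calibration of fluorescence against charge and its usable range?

Glucose outnumbers the dye at least 2,500-fold, so it could compete for charge. However, it oxidises sluggishly on bare carbon at these potentials, without a catalyst such as copper or nickel, and a small, steady share is absorbed into your calibration slope.

Run blanks, standards and randomised ferrocenemethanol concentrations in triplicate at each dye level, using freshly mixed reporting solution and identical timing. Subtract the pre-step image, correct for uneven illumination, and sum intensity over a fixed region enclosing the plume. Plot this against blank-corrected, integrated current. The usable range runs from about ten blank standard deviations divided by the slope to where dye depletion or diffusion bends the line.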